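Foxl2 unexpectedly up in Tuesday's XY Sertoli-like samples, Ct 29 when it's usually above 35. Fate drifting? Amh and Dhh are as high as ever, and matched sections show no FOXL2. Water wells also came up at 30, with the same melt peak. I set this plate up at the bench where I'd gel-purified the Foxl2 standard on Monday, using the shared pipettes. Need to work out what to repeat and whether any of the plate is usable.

This is almost certainly carryover from Monday's Foxl2 standard. Water at Ct 30 with the same melt peak accounts for a sample Ct of 29, and unchanged Amh and Dhh with no FOXL2 staining gives no reason to suspect fate drift.

Discard the plate's Foxl2 results, and don't try subtracting the background. The other targets, including reference genes, are usable if their own water wells are clean and their melt curves look normal.

Repeat only Foxl2, at a clean bench with pipettes that have never handled product, filter tips, and fresh water, master mix and primer dilutions. Run several water wells first. If those still amplify, replace the primer stock. Once they are clean, run the samples with no-RT controls and a positive control added last. If Tuesday's cDNA still reads about 29, it may have been contaminated when opened, so remake it from RNA that stayed away from that bench. A return to above 35 settles it.

Clean the bench and pipette exteriors with fresh 10% bleach, leave for ten minutes and rinse, since ethanol won't destroy DNA. Decontaminate the barrels as the manufacturer advises, and warn anyone who shares them. From now on, keep the standard and gel work away from PCR setup.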